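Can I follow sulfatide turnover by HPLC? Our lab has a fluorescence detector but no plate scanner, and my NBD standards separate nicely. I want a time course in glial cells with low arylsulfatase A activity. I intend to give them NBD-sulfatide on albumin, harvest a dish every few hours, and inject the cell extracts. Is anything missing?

HPLC is fine, but extract the chase medium at every time point. Most fluorescent products leave the cells, so cell extracts understate turnover on any detector.

Also exploit sulfatide's negative charge by delivering it with a DNA transfection reagent. Each 35 mm dish needs 5 nmol probe dissolved in 1.5 µL methanol, then mixed with 1.5 µL FuGENE HD. Pulse for 6 hours, wash, and start your clock. You may get three to four times albumin's loading, though evidence is limited, so try both carriers on your line.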